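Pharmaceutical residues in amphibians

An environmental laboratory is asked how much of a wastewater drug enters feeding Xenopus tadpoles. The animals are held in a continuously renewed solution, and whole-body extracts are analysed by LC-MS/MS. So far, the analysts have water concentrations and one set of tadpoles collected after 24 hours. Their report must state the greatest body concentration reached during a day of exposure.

The final sample cannot establish that maximum. Treating it as the highest assumes C(t) = Css × (1 − exp(−kt)), where Css equals water concentration multiplied by the ratio of the uptake and elimination rate constants. Renewing the water fixes only the first factor. An animal with functioning organs may change either constant, so its burden can rise and then decline.

For scale, valproate in week-old zebrafish may reach only a few percent of a millimolar bath at one hour and lose about two thirds of that overnight. Support for this pattern is narrow and laboratories disagree. Tadpoles and slowly cleared compounds may behave differently, so test the case directly.

Most importantly, run a pilot across the whole exposure. Take animals at 5 and 30 minutes and at 1, 3, 8, 18 and 24 hours. Begin with six or more per pool, on three separate days. Repeat for each dose, since the fraction absorbed can depend on concentration.

Next, calibrate in tadpole homogenate. For a mostly ionized drug, start with tissue equivalents of 0.1–10% of the water concentration, and extend past 100% for a lipophilic one. Multiply tissue concentration by pooled mass and divide by extract volume to find what the instrument will see. The last extracts may be as weak as the first.

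Rinse all pools identically, for instance for 15 seconds in 1% bovine serum albumin, and measure carryover with a dip-and-rinse control. Convert ng/g to µM by dividing by molecular weight, assuming 1 g/mL. Report the highest observed value with its time, and reserve plateau fitting for data that flatten.

If residues fall, check the final water concentration and pH, examine the animals for toxicity, and seek metabolites before crediting metabolism. Assess any biological effects at the sampling times, remembering that whole-body residues do not reveal levels in individual organs.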